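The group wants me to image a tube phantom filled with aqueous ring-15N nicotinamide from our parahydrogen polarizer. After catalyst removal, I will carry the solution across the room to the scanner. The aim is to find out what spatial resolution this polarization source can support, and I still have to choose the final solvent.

Neutral water is what most people would pick. Yet in certain dissolution DNP work, neutral transfer wipes out nicotinamide's ring signal, even with D2O or a carrying magnet, while pH 12–13 preserves it. Findings vary by lab, and parahydrogen preparations might behave differently.

I will therefore carry matched samples at neutral pH and pH 13, adding base after polarization and keeping the path and delay equal. A sealed phantom can stay alkaline, sparing me the heavy neutralization loss. I will image in base if it is clearly brighter and adequate, and stay neutral if that works equally well.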